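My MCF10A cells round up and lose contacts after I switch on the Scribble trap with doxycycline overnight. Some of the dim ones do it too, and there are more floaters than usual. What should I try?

I'd shorten the induction first. Scribble loss can weaken MCF10A contacts, but overnight trapping also allows secondary death, and affected dim cells could mean either that little trap is needed or that the treatment is toxic.

Try 0, 10, 100 and 1000 ng/ml doxycycline at 4, 8 and 16 hours, at matched density in fresh complete medium. Include parental cells with doxycycline and, ideally, a trap that can't bind Scribble. Stain for Scribble, E-cadherin and cleaved caspase-3, and collect the floaters too.

If parental cells round up, lower or replace the doxycycline. If the nonbinding trap does it, reduce expression. If only the real trap does, and Scribble leaves junctions before caspase activation, it's probably your phenotype. Use the earliest effective time and confirm with siRNA.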